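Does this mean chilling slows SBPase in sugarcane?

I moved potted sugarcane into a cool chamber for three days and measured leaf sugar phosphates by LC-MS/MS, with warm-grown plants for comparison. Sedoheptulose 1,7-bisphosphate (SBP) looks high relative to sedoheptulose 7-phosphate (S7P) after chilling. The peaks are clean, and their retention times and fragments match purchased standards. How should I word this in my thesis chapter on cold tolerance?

Your peak adds together everything in the extract that behaves like SBP: molecules in the Calvin–Benson cycle, any stored elsewhere, and any compound with the same retention, mass and fragments. Matching a standard cannot separate these. In cassava and maize, much of that peak takes up no label from ¹³CO₂, enough to inflate the maize ratio severalfold. I can't say whether sugarcane does this, or whether cold changes it, so test both treatments.

Give leaves humidified air with ambient-level ¹³CO₂ under their own chamber conditions. Freeze-clamp in the light at intervals from ten seconds to sixty minutes, and keep unlabelled controls. Measure all isotopologues of the cycle intermediates and correct for natural ¹³C.

If SBP labels like the others, keep your totals. If it levels off far below S7P, multiply each amount by its own labelled fraction (one minus the unlabelled fraction at the plateau) and report the recalculated ratio as an estimate beside the original.

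If you can't get the gas, call the ratio unvalidated and build the chapter on chilling effects that persist when SBP is left out.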